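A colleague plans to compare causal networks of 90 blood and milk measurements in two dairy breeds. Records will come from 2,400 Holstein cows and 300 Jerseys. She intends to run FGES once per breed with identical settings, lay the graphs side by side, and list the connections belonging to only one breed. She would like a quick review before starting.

Herd records accumulate in proportion to the animals that farms keep, so the common breed supplies most of the data. A weak relationship shared by both breeds can then be detected in Holsteins and missed in Jerseys, and this plan would call it a breed difference. One graph per group also almost always loses to the better resampling scheme on ranking metrics such as AUROC, although those metrics do favor graded scores.

The tempting repair is to use 300 Holsteins throughout. That does not improve AUROC for edges unique to the larger dataset, where full-size bootstrapping ties or wins. Subsampling lowers the larger group's edge frequencies, and the lost signal plausibly outweighs the reduced bias. The main change I recommend is to build the two lists differently.

For Holstein-only edges, draw 2,400 Holsteins and 300 Jerseys with replacement, fit both graphs, and repeat a few hundred times. Rank by the share of Holstein graphs containing each edge minus the share of Jersey graphs. Precision may still be low, since weak shared edges can survive.

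For Jersey-only edges, reuse the Jersey bootstraps, but fit the Holstein graphs to repeated draws of 300 without replacement. Rank by Jersey share minus Holstein share. On biomedical data with artificial differences, this matching improves AUROC, though precision-recall and cross entropy sometimes worsen.

Whether two actual breeds follow the same pattern is unconfirmed. She should split the Holsteins eight to one and scramble a few measurements across cows, choosing different ones in each part. Graphs fitted to all the Holsteins with the corresponding measurements scrambled provide the references for scoring both schemes both ways. She should then repeat the comparison on herd-like simulations of 2,400 and 300 animals.

I recommend proceeding with the two procedures if each wins its own direction, and with just one if it holds level or leads in both.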